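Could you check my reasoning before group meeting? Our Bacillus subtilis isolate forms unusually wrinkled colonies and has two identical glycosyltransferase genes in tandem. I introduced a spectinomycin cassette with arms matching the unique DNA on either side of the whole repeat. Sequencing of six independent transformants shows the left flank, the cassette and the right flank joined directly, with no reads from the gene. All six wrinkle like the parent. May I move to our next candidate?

Yes, move on, and report that this gene is unnecessary for wrinkling under your conditions. Unchanged transformants can mislead when a cassette can enter either of two copies, because nearly all recovered insertions may fall in one while the other keeps driving the trait. Your arms bracket the entire repeat, and sequencing confirms that both copies are gone. No surviving copy could be sustaining the wrinkles, so testing them individually would add nothing. Photograph the mutants beside the parent on the same medium, freeze stocks, and start the next deletion.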